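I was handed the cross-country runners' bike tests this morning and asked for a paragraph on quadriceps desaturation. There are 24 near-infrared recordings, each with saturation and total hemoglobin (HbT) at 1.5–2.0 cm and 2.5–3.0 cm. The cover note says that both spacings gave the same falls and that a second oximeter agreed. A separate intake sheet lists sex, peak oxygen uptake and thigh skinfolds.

What does all this agreement buy me? It only shows that changing spacing or device made little difference. The slope calculation cancels a thin absorber like pigment, but every one of these measurements samples the same fat. Since fat desaturates less than muscle, they could all be damped together, even in runners.

So the intake sheet matters most. I need to confirm that the skinfolds came from the probe site, then halve them to approximate a single layer. For each spacing, I'll plot the fall between light pedaling and exhaustion and fit fall = a + b × thickness. I want b and its confidence interval. If it is negative, I'll suspect dilution and see whether sex or peak oxygen uptake explains it instead. If it is flat, these runners may simply be too alike to tell.

I'll also compute 100 × (HbT_long − HbT_short)/HbT_short, since a positive number would suggest hemoglobin-poor fat above muscle.

Should falls depend on thickness, my paragraph will call them probable underestimates. I have no muscle-only reference, so I can't say by how much.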